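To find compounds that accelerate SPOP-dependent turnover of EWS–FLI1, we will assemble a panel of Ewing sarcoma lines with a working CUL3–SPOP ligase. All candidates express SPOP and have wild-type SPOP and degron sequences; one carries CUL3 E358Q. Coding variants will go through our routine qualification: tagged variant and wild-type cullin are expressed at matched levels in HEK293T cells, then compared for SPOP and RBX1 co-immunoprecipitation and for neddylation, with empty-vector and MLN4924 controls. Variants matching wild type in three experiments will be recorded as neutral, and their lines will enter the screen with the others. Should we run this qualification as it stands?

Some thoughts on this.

The panel needs a ligase that degrades substrate, so I want to know how much activity a variant could lose and still pass. SPOP binds the amino-terminal end of CUL3, RBX1 binds the carboxy-terminal domain, and NEDD8 attaches at lysine 712. Residue 358 lies in the cullin repeats between them, well away from those sites. Unless E358Q unfolds the protein, I would expect normal binding and probably normal neddylation whether or not it is harmful.

Matched expression removes abundance as a confounder, while empty vector and MLN4924 establish that the signals are specific. None of these measures ubiquitin transfer, which depends on the scaffold positioning substrate near the loaded enzyme. The distinction is real for CUL3: the disease form lacking residues 403 to 459 still binds adaptors and RBX1 and is neddylated, yet fails to degrade its WNK substrates properly.

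Could a small change matter? A chain needs roughly four ubiquitins, added in competition with substrate release and deubiquitination. A severalfold slowing of transfer costs only about one kilocalorie per mole, within reach of one lost charge interaction, and need not alter a pulldown at all. A remaining wild-type allele would cushion that, but I don't know the allele balance, and even halving turnover is comparable to the effects a screen seeks. An impaired line could make real hits look inconsistent.

This conservative substitution may well be harmless, but I am fairly confident that these assays cannot establish it. I would change the qualification so that admission depends on function in the Ewing line itself. Measure EWS–FLI1 half-life with and without SPOP depletion, alongside a CUL3 wild-type line. If depletion stabilizes the fusion comparably in both, include the line. Until then, record E358Q as unresolved and screen with the others.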